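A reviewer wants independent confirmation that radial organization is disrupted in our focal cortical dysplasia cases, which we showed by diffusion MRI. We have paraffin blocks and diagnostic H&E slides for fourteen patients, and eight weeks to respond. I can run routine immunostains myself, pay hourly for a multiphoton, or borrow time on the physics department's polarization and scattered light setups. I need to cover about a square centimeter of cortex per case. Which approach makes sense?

Use scattered light imaging on recuts still in paraffin. Wax probably raises the refractive index contrast around fine cortical fibers. Dewaxing can drop gray matter orientations into noise and staining only partly restores them, so your H&E slides are second choice. The method covers a square centimeter in one or a few fields. Polarization is weak after paraffin processing strips myelin lipids, and multiphoton tiling would be slow and costly.

Request 5 µm recuts now, dried below the wax's melting point, with no xylene or mountant.

1. In weeks one and two, pilot two cases and similarly processed normal cortex. Compare wax with H&E, since the size of the gain is uncertain, and shorten the exposure for wax to avoid saturation. Start with 15° illumination steps and pixels of 10 µm or smaller. Confirm that normal cortex looks radial and that orientations follow the tissue when you rotate the slide.
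2. In weeks three to five, image all fourteen, including normal margins where available. Keep cases and controls at the same preparation stage. Stain neighboring sections for myelin basic protein and neurofilament, since scattering isn't specific to axons and fiber loss could mimic disorganization.
3. In weeks six and seven, quantify deviation from the local radial direction, blinded, with one summary per patient and region. Compare lesion with control cortex and matching MRI regions, leaving week eight for writing.

Choose areas cut perpendicular to the pia, mask vessels, and match crowns with crowns and walls with walls. Oblique cuts can make healthy cortex look disrupted.

If the pilot can't resolve normal radial fibers, switch to structure tensor analysis of the scanned immunostains in OrientationJ. Include those sections in your order so the fallback is ready.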